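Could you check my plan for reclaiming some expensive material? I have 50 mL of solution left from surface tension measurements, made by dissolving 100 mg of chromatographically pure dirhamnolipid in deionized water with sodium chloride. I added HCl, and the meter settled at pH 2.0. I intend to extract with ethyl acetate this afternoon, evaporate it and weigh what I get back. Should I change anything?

Your plan is fine, and you can leave the pH where it is.

Going below about pH 3 can cost product when the sample is culture supernatant. In that case a layer, probably made of proteins and peptides, can collect between the liquids and hold rhamnolipid that has left the water. You made your solution from pure compound, salt and water, so it has nothing to build that layer from. At pH 2 the rhamnolipid is protonated and should pass readily into the solvent.

1. Transfer the solution to a separating funnel and add about 50 mL of ethyl acetate.
2. Shake with venting, let the liquids settle and collect the upper layer.
3. Extract the water twice more with fresh solvent.
4. Pool the extracts, dry them over anhydrous sodium sulfate and filter, rinsing the solid with a little solvent.
5. Evaporate in a tared flask and dry to constant weight.

Divide the residue's mass by the 100 mg you started with, and take that as your recovery.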